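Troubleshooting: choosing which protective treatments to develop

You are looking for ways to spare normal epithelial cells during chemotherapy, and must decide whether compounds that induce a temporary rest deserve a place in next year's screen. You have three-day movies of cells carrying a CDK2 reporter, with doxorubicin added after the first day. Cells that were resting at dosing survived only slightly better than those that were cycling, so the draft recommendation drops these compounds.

Reclassify the lineages from their full CDK2 traces before dropping anything. Stress can send most cycling cells into quiescence, where their improved survival lifts the "cycling" average. If 80% convert and survive like resting cells, a 50-point advantage looks like 10. Plot survival separately for already quiescent, converting and persistently cycling lineages. Because converting takes time, also classify living cells after most conversions and compare only later deaths. Then test whether p21-knockout cells, which lack spontaneous quiescence, fare worse than wild type beyond any difference in vehicle. Base the screening decision on those comparisons.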